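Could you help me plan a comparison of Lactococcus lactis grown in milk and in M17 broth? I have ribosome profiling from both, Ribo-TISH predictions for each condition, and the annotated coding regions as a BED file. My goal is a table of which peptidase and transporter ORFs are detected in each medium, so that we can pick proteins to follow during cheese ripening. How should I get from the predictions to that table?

A quick table would list enzymes as detected when only a scrap of their ORF was called. In bacteria, Ribo-TISH mostly predicts nested fragments, which pass even a stop-codon match.

Build each medium's column with `bedtools intersect -u -s -f 0.7 -r -a genes.bed -b calls.bed`, so that gene and call must each cover 70% of the other. Add columns for 0.01 and 0.9. If the lists shrink sharply, look for truncated calls in a genome browser. Mark genes passing only at 0.01 as unresolved, since they may still be translated, and review them before choosing proteins.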